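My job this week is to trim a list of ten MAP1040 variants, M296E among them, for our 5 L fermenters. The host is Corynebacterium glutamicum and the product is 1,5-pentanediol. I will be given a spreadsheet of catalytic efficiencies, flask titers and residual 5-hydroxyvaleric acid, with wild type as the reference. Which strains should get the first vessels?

Most people would sort by efficiency and cross out anything leaving acid. That loses M296E, which is slow and looks average in flasks but yields around 50% more than wild type in batch. I strongly suspect it spares the cells toxic aldehyde.

I should first ask whether less activity helps our strain. If it does, my opening move will be to try a slow-to-fast spread of variants that hold their flask titer. The first vessels go to duplicate batches of wild type, weaker-promoter wild type and M296E.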